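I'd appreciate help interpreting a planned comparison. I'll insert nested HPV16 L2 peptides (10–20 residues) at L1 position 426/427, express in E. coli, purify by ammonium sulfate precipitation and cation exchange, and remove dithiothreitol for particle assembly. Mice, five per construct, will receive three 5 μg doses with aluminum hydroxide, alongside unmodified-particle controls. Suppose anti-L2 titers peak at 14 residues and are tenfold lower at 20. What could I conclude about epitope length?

If this comparison misled despite well-behaved controls, the likeliest unseen step would be assembly. Unmodified particles show that native L1 assembles and elicits no anti-L2 response, but they say nothing about each chimera. Neither purification nor dithiothreitol removal guarantees particles.

Position 426/427 lies in the helix 4 region of the C-terminal arm that links neighboring pentamers, immediately beside Cys428, which forms an interpentamer disulfide with Cys175. Inserts here can readily impair assembly, and longer ones may leave loose pentamers or irregular aggregates. Such material can be much less immunogenic than intact particles at the same 5 μg dose, plausibly by tenfold even with aluminum hydroxide. Moreover, the nested 20-residue peptide contains the 14-residue sequence, so the decline suggests altered presentation.

The result would identify the 14-residue construct as the best immunogen tested at this site, without establishing an optimal epitope length. Poorer assembly of the longer construct is the leading alternative. Each preparation needs electron microscopy and size-exclusion or sedimentation analysis, followed by immunization with equal amounts of isolated particles and titration against one common L2 antigen. If the longer construct will not assemble, the series should be repeated in a more tolerant site, such as the DE loop.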